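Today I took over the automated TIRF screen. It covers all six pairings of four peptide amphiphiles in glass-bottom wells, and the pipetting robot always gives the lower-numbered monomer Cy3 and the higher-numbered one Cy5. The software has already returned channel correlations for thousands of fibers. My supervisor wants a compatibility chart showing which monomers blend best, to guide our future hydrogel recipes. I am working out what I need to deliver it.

The robot has only tested each pair one way round. Putting the dyes on the opposite partners can give a different mean and distribution, even with just 5 mol% label placed far from the β-sheet. Thousands of fibers cannot expose a bias they all share.

So I need eight conjugates and twelve co-assemblies. I will keep two histograms per pair, since their average need not represent undyed material. Should the pairs change places, or move by roughly the distance separating them, TIRF will serve only to flag large blocks and separate fibers.

The chart itself needs unlabeled samples, assembled until circular dichroism near 220 nm stops changing. Holding total concentration constant, I will vary the ratio and compare each signal with the mole-fraction-weighted average of the pure signals. Departures larger than replicate scatter suggest blending, although a match tells me little when the pure signals are alike. I also need each monomer's hydrogen/deuterium exchange curve, alone and paired, so I must check that their masses are distinguishable. Converging curves would support blending. I will assign qualitative grades where both techniques agree.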